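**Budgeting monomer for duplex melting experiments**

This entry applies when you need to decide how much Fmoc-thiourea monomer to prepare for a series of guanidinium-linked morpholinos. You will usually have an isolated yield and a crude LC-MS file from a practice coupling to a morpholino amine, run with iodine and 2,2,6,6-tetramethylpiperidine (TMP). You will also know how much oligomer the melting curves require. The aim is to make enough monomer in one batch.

1. Search the file for a neutral mass of thiourea + 107.16 Da. It marks TMP attacking the carbodiimide intermediate. Bulk does not stop TMP from competing with a morpholino NH, so its adducts dominate the side products, and a budget based on that yield will be inflated.
2. Repeat the coupling with N-ethylmorpholine (NEM), because a tertiary amine cannot be captured as a stable guanidine. As a starting recipe, combine amine (1.1 equivalents), iodine (1.2), NEM and lastly thiourea (1.0) at room temperature in dry dichloromethane, which dissolves the thymine monomer.
3. Try about 5, 10 and 20 equivalents of NEM, and adopt the loading where yield levels off. Be generous, since a large excess increases yield and Fmoc survives it.
4. Confirm the product at thiourea + amine − 33.99 Da, because consumed monomer may have gone elsewhere.
5. Divide the moles required from each coupling by the new fractional yield, allowing for later losses and any excess used on resin. Pilot nucleobases other than thymine and adenine, or more than four guanidinium linkages, because these remain unproven.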